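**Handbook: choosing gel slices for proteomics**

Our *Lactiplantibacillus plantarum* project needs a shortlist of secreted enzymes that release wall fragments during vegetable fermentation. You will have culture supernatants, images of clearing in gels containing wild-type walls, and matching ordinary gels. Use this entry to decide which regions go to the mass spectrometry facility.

1. Before cutting, obtain a less cross-linked derivative of our strain, because normal walls can hide hydrolases and foreign walls may digest poorly. Try class A penicillin-binding protein mutants, checking for proportionally more muropeptide monomers.
2. Wash and autoclave exponential cells, then acid-strip half and rewash. Cast both halves separately, since polymer removal can either destroy or improve digestion.
3. Rerun the supernatants, adding gels of similarly treated wild-type cells, because support for this approach comes from a single *Enterococcus faecalis* enzyme.
4. Submit regions matching bands on any substrate, so that weak enzymes reach the shortlist.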